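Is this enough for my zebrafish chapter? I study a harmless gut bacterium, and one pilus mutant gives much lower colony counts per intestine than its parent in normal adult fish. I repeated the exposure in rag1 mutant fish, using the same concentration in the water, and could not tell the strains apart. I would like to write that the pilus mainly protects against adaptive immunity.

Not yet. In a more permissive fish, your usual exposure may let a weak colonizer catch up. So far, you can write only that you detected no difference at that concentration.

Expose rag1 fish to each strain at your current concentration and at tenfold dilutions. Look for separation where the parent still colonizes consistently, well above detection, then confirm it in fresh fish with a complemented mutant. Separation means the pilus does something independent of adaptive immunity. Otherwise, report the range tested. Evidence for this masking is limited and comes from mice, so establish your own concentrations.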